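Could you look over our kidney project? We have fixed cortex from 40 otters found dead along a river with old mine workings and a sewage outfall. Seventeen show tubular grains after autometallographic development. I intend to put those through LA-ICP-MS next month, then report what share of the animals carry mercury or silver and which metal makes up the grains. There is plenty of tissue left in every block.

Put the 23 unstained otters on the ablation list too. Development needs reactive inorganic deposits, so a kidney holding organic mercury can stay clear and still give a strong map. The stain's lower detection limit does not help with that.

1. Cut neighbouring sections for staining and mapping, with spares. Develop a known positive alongside them.
2. Acquire silver-107, mercury-201 and bismuth-209, using silver-109 to verify uncertain silver.
3. Have someone who has not seen the stains score the maps against blanks and surrounding tissue, discounting cut edges.
4. Count animals positive by both, by stain alone, by map alone and by neither. Keep stain-only animals, whose deposits may be too sparse for ablation.
5. Divide the map-only count by 23 and give a binomial interval.
6. For double positives, treat a spare with potassium cyanide under your safety procedures, then stain it. Vanishing grains support silver, while surviving grains suggest mercury or bismuth. Maps alone merely supply candidates.

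In the human locus ceruleus, roughly half or more of negative stains may conceal metal. That figure is thinly supported and cannot be assumed for otters, so rely on step 5.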